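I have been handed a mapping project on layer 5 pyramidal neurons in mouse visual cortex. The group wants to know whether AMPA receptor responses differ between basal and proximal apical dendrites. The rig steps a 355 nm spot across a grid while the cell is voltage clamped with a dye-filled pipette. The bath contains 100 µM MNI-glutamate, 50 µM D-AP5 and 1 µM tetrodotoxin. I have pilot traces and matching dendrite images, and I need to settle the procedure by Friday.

My first thought is whether I need to silence parvalbumin (PV) interneurons. That matters when a UV flash is meant to make presynaptic excitatory cells fire. The same glutamate fires PV cells sooner, and their inhibition apparently prevents some excitatory spikes, leaving synaptic input maps unevenly low.

But this bath contains tetrodotoxin. No interneuron can spike, and my signal does not depend on any presynaptic cell spiking either. I am measuring glutamate acting directly on the recorded neuron. Halorhodopsin would have no lost input to restore, so ordinary direct-response mapping is the right choice.

These are the steps I will follow.

1. I will let the drugs equilibrate and confirm that action potentials are blocked.
2. I will hold each cell near chloride reversal, monitor series resistance, and discard recordings in which it drifts substantially.
3. I will choose a flash that gives clear, unsaturated currents, then keep its power and duration fixed.
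4. I will visit the sites in pseudorandom order, leaving several seconds between flashes, and repeat the grid so that I can average out miniature events.
5. I will subtract the preflash baseline and measure the peak and charge of the current that begins almost immediately. An input mapper would discard this early response, but it is exactly what I want.
6. I will align the grid with the dye image, label sites as basal or apical, and record their depth, their distance from the soma and the amount of dendrite illuminated.
7. I will compare the two compartments within each cell at matched distances, then summarize across cells and animals.

I still need to allow for light scattering at depth and for dendritic filtering of distant currents. Neither requires touching the interneurons, so I can start with the mice and optics we already have.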